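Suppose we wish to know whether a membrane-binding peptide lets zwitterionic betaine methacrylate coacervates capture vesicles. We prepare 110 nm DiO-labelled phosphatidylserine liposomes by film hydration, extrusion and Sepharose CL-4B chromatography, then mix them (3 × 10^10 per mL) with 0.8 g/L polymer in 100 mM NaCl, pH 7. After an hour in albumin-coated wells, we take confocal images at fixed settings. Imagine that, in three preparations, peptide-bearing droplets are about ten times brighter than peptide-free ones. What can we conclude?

The comparison assumes that DiO brightness represents liposomes equally well in both kinds of droplet. Liposome input, salt, coating and imaging settings are shared, so the question is what else the peptide could change.

One possibility is that peptide-bearing droplets collect dye without vesicles, an error that the peptide-free control would not cancel. However, DiO has two long alkyl chains, is practically insoluble in water and leaves bilayers very slowly. Extrusion and the CL-4B column also remove most unincorporated dye. To explain the result, residual or transferred dye would have to supply about nine tenths of the signal within an hour, which is unlikely.

The peptide could also alter droplet size, refractive index or the dye's fluorescence yield. Confocal intensity inside resolved droplets depends only modestly on the first two, and DiO remains in a lipid environment in both samples. These effects, along with background subtraction in the dim control, could shift the exact ratio, but are very unlikely to create a tenfold difference.

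Finally, a cationic peptide would add charge, attracting anionic phosphatidylserine in a way that the zwitterionic polymer does not. That could account for much of the uptake, but it would be a mechanism of peptide-dependent capture. It matters only for a further claim about sequence-specific recognition.

The supported conclusion is that the peptide enables these coacervates to recruit phosphatidylserine liposomes in 100 mM NaCl at pH 7, giving roughly an order of magnitude more droplet-associated lipid signal than the polymer alone. The images do not establish the fraction of all liposomes captured, whether they remain intact, or whether vesicles of other compositions behave alike, but they do answer the capture question positively.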